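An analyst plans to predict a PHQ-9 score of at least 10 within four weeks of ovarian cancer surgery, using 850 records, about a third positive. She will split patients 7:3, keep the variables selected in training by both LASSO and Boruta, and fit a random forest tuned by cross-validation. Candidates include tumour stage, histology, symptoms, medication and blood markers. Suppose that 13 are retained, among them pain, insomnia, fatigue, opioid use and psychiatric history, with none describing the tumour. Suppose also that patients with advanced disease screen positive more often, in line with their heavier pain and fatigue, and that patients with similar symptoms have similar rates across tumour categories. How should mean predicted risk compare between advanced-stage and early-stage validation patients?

Mean predicted risk should be higher in the advanced-stage validation patients, by roughly the observed difference in screen-positive rates.

The forest does not need stage as an input to produce that gap. Advanced-stage patients have more pain and fatigue, both retained predictors, so they will more often land in leaves with a high proportion of positive screens.

Requiring agreement between LASSO and Boruta is strict, and one might wonder whether it has discarded useful tumour information. That would matter if stage or histology predicted the outcome among patients with the same symptoms. Here, patients with similar symptoms have similar rates across tumour categories, so the retained variables already carry the relevant information. Adding stage back should make little difference to the predictions.

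The validation set will contain about 255 patients, roughly 85 of them positive, so the size of the gap will be somewhat noisy, and forest averaging may compress it a little. The two stage-group means should still lie on either side of the overall rate of about one third, with advanced disease above it.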